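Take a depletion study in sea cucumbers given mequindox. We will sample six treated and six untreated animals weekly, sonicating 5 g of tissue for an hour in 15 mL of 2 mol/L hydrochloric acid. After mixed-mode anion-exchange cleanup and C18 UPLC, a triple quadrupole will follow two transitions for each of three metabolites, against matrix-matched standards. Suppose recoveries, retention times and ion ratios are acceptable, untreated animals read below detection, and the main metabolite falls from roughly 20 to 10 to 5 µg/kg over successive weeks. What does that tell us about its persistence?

I picture a metabolite molecule in the body wall, free or loosely held by protein, gradually leaving for the water. Once the animal is sampled, elimination stops, but sea cucumber tissue readily digests itself, so I would want it chilled or frozen promptly. The molecule then spends an hour in warming acid, which stops enzymes and loosens its attachments. Could it be destroyed there? Acceptable recoveries argue against much loss, and a constant fractional loss would leave the slope unchanged. A tightly bound molecule might stay in the pellet, so I am following the acid-extractable residue.

Next it passes through the cartridge and column alongside whatever natural compounds survive cleanup. Could one of those impersonate it? The impostor would need the same retention time, both transitions and the right ion ratio. To distort this curve appreciably, it would also have to contribute a few µg/kg, yet untreated animals sampled in the same weeks show nothing. Companions could still suppress or enhance ionisation, but matrix-matched standards largely account for that, and I see no reason for a fourfold drift over two weeks. Neither effect is a credible explanation for the decline.

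I therefore read this as real, approximately first-order depletion, with a tissue half-life of about one week and a rate constant near 0.1 per day under these holding conditions. A quarter remains two weeks after the first measurement. If that rate continues, I would expect roughly 2.5 µg/kg a week later and about 1 µg/kg after a further nine days, although later samples would be needed to exclude a slower tail.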